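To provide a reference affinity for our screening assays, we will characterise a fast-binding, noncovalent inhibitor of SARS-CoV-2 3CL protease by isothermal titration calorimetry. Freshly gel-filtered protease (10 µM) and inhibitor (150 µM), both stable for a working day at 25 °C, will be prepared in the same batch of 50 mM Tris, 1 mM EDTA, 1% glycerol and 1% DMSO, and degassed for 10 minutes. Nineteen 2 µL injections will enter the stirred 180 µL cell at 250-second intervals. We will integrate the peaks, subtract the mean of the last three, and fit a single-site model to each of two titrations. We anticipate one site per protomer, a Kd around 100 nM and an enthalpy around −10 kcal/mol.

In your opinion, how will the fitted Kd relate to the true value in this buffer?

The design should return a Kd close to the true value. With 10 µM sites and a Kd near 100 nM, the c value is about 100, which is well suited to fitting affinity. Each early injection delivers 0.3 nmol of inhibitor and releases roughly 3 µcal, an easily measured heat. Equivalence comes near the sixth injection, and 250 seconds allows a fast binder to equilibrate.

The subtraction could undo this if the last three peaks contained appreciable heat from binding or another protein reaction. By then, however, inhibitor is in roughly threefold excess, with about 15–20 µM free, so the protease is more than 99% saturated. Each further injection fills only about 0.05% of the sites, releasing roughly 0.01 µcal. That is a few tenths of a percent of an early peak, too little to move the fit meaningfully. Both components are stable for far longer than the 80-minute run, binding is noncovalent, and the buffer and DMSO are matched, so there is no reason to expect another substantial source of heat.

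The final peaks are therefore a sound measure of dilution heat, and the straightforward reading holds. The fitted Kd should match the true value in this buffer at 25 °C within ordinary experimental error, roughly 20–30%, and is suitable as your reference affinity.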